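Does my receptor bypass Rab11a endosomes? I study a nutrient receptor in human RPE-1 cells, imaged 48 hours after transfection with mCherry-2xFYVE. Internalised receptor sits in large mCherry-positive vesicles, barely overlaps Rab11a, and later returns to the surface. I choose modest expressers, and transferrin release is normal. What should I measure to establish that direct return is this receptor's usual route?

First repeat the localisation in cells without 2xFYVE, marking early endosomes by staining endogenous EEA1 after fixation. The expressed probe sequesters PI3P and can behave like a Vps34 inhibitor, removing the pericentriolar Rab11a compartment. Your receptor may have had no central compartment to enter. Transferrin release stays normal in that state, apparently by direct exit from early endosomes, and modest expression is no assurance of safety.

Then find out whether your existing images are usable.

1. Set up mCherry alone and the non-binding double C215S probe, and include untransfected neighbours. These should all retain clustered Rab11a.
2. Feed labelled transferrin for 45 minutes and record its position as well as its release. Stain Rab11a, Rab5 and the centrosome marker γ-tubulin, using parallel samples as needed.
3. Acquire whole-cell confocal stacks, because a single plane can miss a cluster below the nucleus.
4. Split each cell into a subnuclear region, a juxtanuclear 90-degree sector facing the centrosome and reaching half a nuclear diameter, and the periphery. Express background-corrected Rab11a in each as a fraction of the total. Around half in the sector is a rough normal guide.
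5. Compute three-dimensional Manders coefficients, the fractions of transferrin signal within Rab11a-positive and Rab5-positive voxels. Graph these and the regional fractions against mCherry intensity, looking for any range that matches controls.
6. Treat untransfected cells with 3 µM VPS34-IN1 for one hour and verify that EEA1 comes off endosomes. A PI3P-dependent cluster should scatter, then reform within about 30 minutes of washout. SAR405 also disperses it, but wortmannin and LY294002 may not.

Evidence for the probe effect is largely qualitative and concerns transferrin in Balb 3T3 cells, so your line and cargo need these tests. Direct return becomes credible if the receptor still avoids Rab11a in probe-free cells that have a visible cluster.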